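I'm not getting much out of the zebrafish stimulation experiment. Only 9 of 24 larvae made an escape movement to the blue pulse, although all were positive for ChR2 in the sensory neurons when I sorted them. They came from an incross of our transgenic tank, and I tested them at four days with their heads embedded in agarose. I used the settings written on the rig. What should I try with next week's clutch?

My first suspect is too little light. Measure power at the sample and divide by the spot area. Try roughly 0.5 to 10 mW/mm² at 470 nm, using 10 to 100 ms pulses a minute apart, centered on the labeled neurons.

An incross also mixes transgene doses, so sort larvae into bright and dim groups. If mainly bright ones respond, use those, and later outcross your best adults for more uniform clutches.

Free the tail completely, allow 20 minutes to settle, and finish with a tail touch. Failure to respond to that points to mounting or health. Include negative siblings, since blue light itself can provoke swimming.

If responses stay poor, test some at two days, as expression can fade and Rohon-Beard neurons may decline with age.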